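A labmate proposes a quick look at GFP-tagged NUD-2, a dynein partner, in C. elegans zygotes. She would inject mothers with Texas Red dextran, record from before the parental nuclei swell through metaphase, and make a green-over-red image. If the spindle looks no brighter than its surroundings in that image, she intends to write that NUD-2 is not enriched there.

A flat image would not justify that sentence. After nuclear envelope breakdown in worm zygotes, dextran piles up in the spindle region, so division can cancel real enrichment.

She should correct background and bleaching, then express spindle GFP relative to embryo GFP before the nuclei swell. Free GFP embryos provide a separate comparison of spindle-to-cytoplasm ratios.

If she wants a tracer, it must level off near one together with a free fluorescent protein. Polyethylene glycol, still unproven as a reference, is the first to test. Her conclusion should rest on the early baseline and GFP control.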